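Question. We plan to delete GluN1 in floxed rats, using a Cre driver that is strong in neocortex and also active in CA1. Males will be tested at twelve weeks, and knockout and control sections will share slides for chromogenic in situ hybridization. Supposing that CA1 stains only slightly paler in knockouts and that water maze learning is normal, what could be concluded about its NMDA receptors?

Model answer. Variation between staining runs is the obvious concern, but sharing slides takes care of it.

The real weakness is that something would be declared intact from tests that may need only part of it. Once a readout is near its maximum, much of the underlying activity can vanish unnoticed. Platelets with mildly inhibited myosin pull far more weakly yet keep their shape, probably because building that shape takes little myosin activity.

Here, stained neurons could conceal unstained neighbours in the packed layer, and could suffice for the maze. Both tests would understate deletion, inviting us to blame any other deficit on neocortex alone.

We could conclude only that performance is preserved and the signal slightly reduced. In mice, limited evidence shows that this picture can accompany loss of NMDA currents in roughly half of CA1 neurons. In rats that is a suspicion, to be settled by recording individual cells. Clamp them near −77 mV in magnesium-free solution with glycine and GABA receptor blockers, then add 20 µM NBQX. Score a cell positive if slow spontaneous events remain and 50 µM D-AP5 abolishes them, and negative if it has only fast events that NBQX removes. Report the negative fraction from several rats, checking that essentially all floxed control cells score positive.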